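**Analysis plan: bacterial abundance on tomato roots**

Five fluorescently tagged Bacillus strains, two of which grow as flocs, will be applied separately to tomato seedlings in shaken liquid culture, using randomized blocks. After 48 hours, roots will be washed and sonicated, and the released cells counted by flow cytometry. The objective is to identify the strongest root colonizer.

Washing can strip thick biofilms, and the cytometer cannot count discarded cells. We will therefore limit washing to two gentle dips, even if flocs remain, and image spare roots before and afterward. Additional colonized seedlings will each share fresh medium with a sterile recipient for 48 hours. Strains will be ranked separately by mean log cells per millimeter on directly inoculated and recipient roots. If rankings diverge and images show substantial stripping, recipient counts will carry more weight and direct counts will be reported as lower bounds. No established correction factor exists.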